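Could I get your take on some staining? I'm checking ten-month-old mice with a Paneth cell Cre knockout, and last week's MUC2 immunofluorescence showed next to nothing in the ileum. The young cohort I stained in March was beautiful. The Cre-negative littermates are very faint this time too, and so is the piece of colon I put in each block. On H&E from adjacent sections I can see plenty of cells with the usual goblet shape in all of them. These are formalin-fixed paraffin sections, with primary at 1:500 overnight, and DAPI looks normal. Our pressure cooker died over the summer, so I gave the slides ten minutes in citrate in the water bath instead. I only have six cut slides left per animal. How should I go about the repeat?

Fix the antigen retrieval first, because ten minutes in a water bath is much milder than a pressure cooker. With faint signal in both the littermates and the colon, and goblet cells present on H&E, this looks like a staining failure and says nothing yet about your knockout.

Save the study slides and optimise on spare control sections, ideally including a March block. Borrow or buy a pressure cooker (a domestic electric one works) and repeat your March protocol. Typical conditions are 10 mM citrate at pH 6 for about 3 to 5 minutes at full pressure in a stovetop model, or 10 to 15 in an electric one, then 20 to 30 minutes cooling in the buffer. If you have to use the bath, preheat the buffer until it measures 95 to 98 °C inside the jar and give the slides 30 to 40 minutes. Try Tris-EDTA at pH 9 for 20 minutes alongside, as it often retrieves more strongly, though it lifts sections more readily. Baking slides for an hour at 60 °C helps them stay on.

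Keep the primary at 1:500 overnight, and include a no-primary control and one slide with last week's retrieval. If stronger retrieval restores the signal, you have your answer. If even the March tissue stays faint, try a fresh primary aliquot and fresh secondary, and check the microscope settings. If March tissue works but the older cohort's controls don't, suspect longer fixation or ageing of the cut slides, and extend retrieval or recut if any block remains.

Once the colon is bright, stain one slide per animal in a single run and image at matched exposures, using each colon piece as that slide's positive control. Keep the remaining slides dry and sealed at 4 °C. Should MUC2 still misbehave, Alcian blue/PAS needs no retrieval and will give you goblet cell counts from one slide each.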